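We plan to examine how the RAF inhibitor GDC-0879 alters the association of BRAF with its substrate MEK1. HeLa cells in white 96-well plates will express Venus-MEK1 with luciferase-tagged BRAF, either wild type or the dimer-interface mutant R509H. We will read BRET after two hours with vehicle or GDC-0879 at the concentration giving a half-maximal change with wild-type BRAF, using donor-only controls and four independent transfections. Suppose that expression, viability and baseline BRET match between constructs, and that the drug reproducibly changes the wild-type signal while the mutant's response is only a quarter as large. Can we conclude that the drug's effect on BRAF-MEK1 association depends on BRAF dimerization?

We can set several explanations aside. Matched expression and baseline BRET argue against a poorly folded mutant or a different starting amount of complex, matched viability rules out differential toxicity, and donor-only wells cover effects of the drug on the luciferase signal. With four transfections, we can take the smaller response as real.

But equal drug concentration need not mean equal occupancy of the two proteins. R509H sits at the end of the αC helix, where the dimer interface is coupled to the conformation of the drug pocket. GDC-0879 favors the αC-in conformation, so the mutation could plausibly weaken its binding, and our baseline measurements would not show that.

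Let's see how large a shift we would need. With a simple hyperbolic response, wild type is at one half of its maximum, and the mutant's quarter-sized response is one eighth of that maximum. We get exactly that if the mutant's EC50 is sevenfold higher and its maximal response is unchanged. In that case, drug-bound BRAF might alter its association with MEK1 perfectly well without a partner. We get the same number if binding is unchanged and loss of dimerization removes three quarters of the effect. Our single concentration cannot separate these mechanisms.

So we should run full concentration-response curves for both constructs. A lower mutant plateau at saturation would support a role for the dimer interface in the response itself. A right-shifted curve reaching the same plateau would show that the interface affects potency, without establishing that dimers are required. Until then, we can say that R509H reduces the response at this concentration, but concluding dimerization dependence risks mistaking weaker drug binding for a requirement for dimers.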